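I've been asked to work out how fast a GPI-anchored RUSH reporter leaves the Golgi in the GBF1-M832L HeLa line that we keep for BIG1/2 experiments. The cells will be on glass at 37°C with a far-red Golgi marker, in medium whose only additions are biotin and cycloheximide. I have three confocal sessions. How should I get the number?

Most people would worry about fresh reporter topping up the Golgi, but cycloheximide stops its synthesis.

What gives me pause is that fading fluorescence records departure without showing the route. Such a readout flatters a damaged system when a second route carries the load. With BIG1/2 inhibited or AP-1 lost, microtubule-dependent tubules drain the Golgi, apparently unsorted, and conceal some or all of the defect.

That requires a disabled route, though, and I won't have one. The mutation lets us use brefeldin A without collapsing the Golgi, and my medium contains no brefeldin A. I am simply timing working export.

So I'll do the ordinary thing: image for two hours, mask the Golgi with the marker, fit an exponential plus a constant from the peak, and report the time constant across the three sessions.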